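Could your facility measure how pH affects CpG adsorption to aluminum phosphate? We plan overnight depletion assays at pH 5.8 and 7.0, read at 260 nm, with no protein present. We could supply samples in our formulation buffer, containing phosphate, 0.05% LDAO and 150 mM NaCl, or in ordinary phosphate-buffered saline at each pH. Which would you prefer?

Overlapping protein absorbance is the usual concern, but your samples have no protein. Our concern is that an amount assigned by elimination absorbs every loss that nobody listed. Genome assemblers meet this when they treat all reads unmatched to a host as bacterial, and so count host repeats too.

Your unlisted loss could come from LDAO. At 0.05% it can remove free CpG at either pH, probably by precipitation, although at pH 7 the liquid may look normal. On a negative adjuvant that should bind little, you could mistake this for adsorption.

Please use the plain saline. Since the effect isn't seen everywhere, also send aluminum-free CpG in both buffers at each pH. The formulation-buffer control may itself lose CpG, so we will compare it with the saline control, and measure binding in that buffer only if recovery is complete.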